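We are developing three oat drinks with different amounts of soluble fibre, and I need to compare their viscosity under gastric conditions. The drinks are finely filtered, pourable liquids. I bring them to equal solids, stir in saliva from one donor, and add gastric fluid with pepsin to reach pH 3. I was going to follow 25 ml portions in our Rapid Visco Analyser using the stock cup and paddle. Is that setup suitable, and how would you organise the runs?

Yes, the stock equipment suits this job. A smooth cup causes trouble when chewed food forms a cohesive mass that circles with the paddle instead of mixing, and thin wall baffles are then needed to break it apart. Your drinks are filtered liquids, so you are loading no such mass. Baffles would alter the calibrated geometry for no benefit.

Keep the proportions of drink, saliva and gastric fluid identical throughout. Fix the interval between adding saliva and acidifying as well, because salivary amylase can thin a starchy drink quickly. Load each portion, hold it at 37 °C, and stir at 120 rpm for two hours, collecting a reading every second. Test every formulation in triplicate and shuffle the running order.

On the first run, confirm that your thinnest drink reads within the instrument's useful range, since very thin liquids give little torque. Then plot the curves and compare the final apparent viscosities, with their replicate variation. That answers your question about thickness, although it cannot by itself predict glucose release.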